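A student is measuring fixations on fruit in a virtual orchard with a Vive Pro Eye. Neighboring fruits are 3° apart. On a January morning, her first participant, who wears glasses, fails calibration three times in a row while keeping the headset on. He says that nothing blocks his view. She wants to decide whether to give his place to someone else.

**Why do three failures not justify replacing him?**

All three attempts shared one fitting. His frames may have folded the lower light-blocking flaps onto the headset lenses, hiding the infrared illuminators while leaving his view open. Repeating calibration cannot uncover them. A cold headset also invites fog.

**What should she do next?**

She should remove the headset and let it warm until both sets of lenses stay clear in use. The crucial move is to fold the flaps downward while refitting and verify that his frames leave them there. She then recalibrates with his glasses on, keeping his own contacts as a fallback. This usually works, although the share of failures it prevents is unknown.

**If he passes, can she tell which fruit he fixates?**

She must check, because glasses still worsen accuracy and precision. She should show head-fixed targets spanning the fruit locations, discard each target's first half second, and analyze the next second. For each eye, the mean angle between the gaze and eye-to-target vectors gives accuracy, and its standard deviation gives precision. Errors that confuse neighboring fruits call for another fitting.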